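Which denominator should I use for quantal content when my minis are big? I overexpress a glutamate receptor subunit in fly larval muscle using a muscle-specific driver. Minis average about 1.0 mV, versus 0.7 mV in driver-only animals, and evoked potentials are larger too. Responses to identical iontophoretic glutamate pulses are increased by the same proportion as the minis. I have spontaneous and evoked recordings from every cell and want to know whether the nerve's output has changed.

**Best answer:** Use each cell's mean mini. That choice misleads when a hyperexcitable terminal spontaneously releases several vesicles together, in which case you need the first peak of evoked amplitudes at calcium low enough for mostly failures. Your glutamate pulses, however, show that the muscle's greater sensitivity accounts for the whole increase. One vesicle really does produce a larger signal. Calculate m = V/[q(1 − V/D)], with V the evoked mean, q the mean mini and D the reversal potential minus the resting potential, then compare genotypes.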